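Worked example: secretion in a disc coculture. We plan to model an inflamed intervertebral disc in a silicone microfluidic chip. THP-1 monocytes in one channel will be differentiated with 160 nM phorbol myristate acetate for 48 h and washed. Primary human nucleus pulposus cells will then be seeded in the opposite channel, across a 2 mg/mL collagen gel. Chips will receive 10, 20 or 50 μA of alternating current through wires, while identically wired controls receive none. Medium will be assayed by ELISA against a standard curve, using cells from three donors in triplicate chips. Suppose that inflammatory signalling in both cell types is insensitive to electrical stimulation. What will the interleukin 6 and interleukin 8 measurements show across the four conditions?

Phorbol ester turns THP-1 monocytes into adherent, macrophage-like cells that release inflammatory mediators. These diffuse through the collagen and stimulate the nucleus pulposus cells, so both interleukins accumulate in the medium. The ELISA reading depends on how many cells are secreting and how fast each one does so.

If signalling is insensitive to stimulation, the current could still alter the readings by killing cells, which would require damaging fields, heat or electrode products. Assuming a channel cross-section of roughly 0.2 mm² and a medium conductivity of about 1.5 S/m, 50 μA gives roughly 0.2 V/mm. That resembles the natural field at a wound, and is about a hundredfold or more below what electroporates cells. Heating amounts to some tens of microwatts, which the chip readily loses. Because the current alternates, little net charge passes, which limits electrolysis and pH drift. Appreciable killing is therefore unlikely, and any effect of the wires themselves is shared by the controls.

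Interleukin 6 and interleukin 8 will both be readily detectable, and each will be about the same at 0, 10, 20 and 50 μA, with no trend as the current rises. Donors may differ considerably in absolute concentration, but within each donor the stimulated chips will match the controls to within ordinary chip and assay scatter.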